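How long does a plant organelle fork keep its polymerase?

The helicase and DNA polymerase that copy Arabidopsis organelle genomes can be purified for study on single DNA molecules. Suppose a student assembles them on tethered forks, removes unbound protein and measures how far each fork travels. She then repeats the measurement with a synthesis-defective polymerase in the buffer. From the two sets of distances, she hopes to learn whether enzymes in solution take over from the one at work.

A polymerase that cannot synthesize can still bind its partners. If it stabilizes the helicase, forks may travel farther, masking any takeover. The student should therefore also test functional polymerase at the same concentration and compare uninterrupted runs. Shorter runs with defective than functional enzyme suggest exchange, whereas matching increases suggest stabilization. A drop below the washed baseline points specifically to displacement, because occupying an abandoned primer cannot shorten a finished run. Rapid dissociation from bare DNA is no substitute for this comparison, as a helicase can extend residence from seconds to minutes.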